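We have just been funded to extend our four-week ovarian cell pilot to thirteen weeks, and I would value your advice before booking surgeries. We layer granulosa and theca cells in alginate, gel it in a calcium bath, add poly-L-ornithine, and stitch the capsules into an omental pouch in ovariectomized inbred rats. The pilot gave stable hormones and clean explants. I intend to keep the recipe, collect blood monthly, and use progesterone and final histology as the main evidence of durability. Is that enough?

Make weekly estradiol through day 90 your main endpoint. In capsules like yours, it can start fading at roughly six to eight weeks while progesterone, FSH and LH give no warning. The capsules may even come out unbroken, with live cells and little scarring.

Keep your calcium group, and consider adding one that differs only in being gelled with strontium chloride. Pilot the concentration for integrity, viability and secretion. Strontium may keep estradiol steady and prevent visible calcification, but this rests on little evidence. Experience with calcium is also divided, for no established reason, and uncoated beads under the skin can keep working for about three months. Your own comparison should decide.

Include intact rats and empty capsules made with each crosslinker. Measure the other hormones alongside estradiol, and do not thin out sampling during days 60-90, when the groups are likeliest to separate. Compare within-rat slopes after day 40, and use von Kossa staining on early and late explants.

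An isolated estradiol fall with mineral in just the calcium group implicates the gel. Turn to luteinization, oxygen shortage or cell loss if both groups fade or progesterone increases.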